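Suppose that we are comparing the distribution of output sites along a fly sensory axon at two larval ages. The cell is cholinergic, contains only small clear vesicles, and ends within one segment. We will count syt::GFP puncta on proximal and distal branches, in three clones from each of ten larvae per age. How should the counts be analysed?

Before averaging, ask whether a low count means the same thing everywhere. When a label recognises only some forms of its target, regions holding the other forms look empty. In peptidergic neurons, syt::GFP probably reports mostly dense-core vesicles, and can shine on one branch while missing clear-vesicle synapses on another. Negatives there call for nsyb::GFP, peptide staining and ultrastructure.

Such a bias requires two vesicle pools, and this cell has one. Its bright puncta represent the same kind of vesicle being sought on its dimmer branches, so the ordinary analysis applies. Calculate puncta per unit length in each region, average the three clones within each animal, and compare the proximal-to-distal difference between ages, with ten replicates in each group.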